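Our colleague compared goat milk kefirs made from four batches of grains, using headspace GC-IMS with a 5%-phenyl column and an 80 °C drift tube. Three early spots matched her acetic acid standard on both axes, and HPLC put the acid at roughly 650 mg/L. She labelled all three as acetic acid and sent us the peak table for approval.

The labels are premature. HPLC establishes that the acid is present, but IMS can miss it in kefir at this level. Grains also produce ethyl acetate and diacetyl, which together can occupy the same three positions. Her table could be hiding two aroma compounds.

She should first inject acetic acid, ethyl acetate and diacetyl individually, plus ethanol to locate its tail. Some laboratories resolve these compounds and others do not, so only her own standards can settle that.

The most informative control is a fermented milk with little yeast activity and equal or higher assayed acetic acid. If it lacks the spots, the acid is unlikely to explain them. She should then provisionally relabel only those matching her ester or diacetyl standards, note the overlap, and quote the acid from HPLC. Any confirming GC-MS scan should include m/z 43 and 45.

Should diacetyl overlap the acid, she can use a polar column or, hardware permitting, try a drift tube near 120 °C, rechecking with standards and an ethanol-rich kefir.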